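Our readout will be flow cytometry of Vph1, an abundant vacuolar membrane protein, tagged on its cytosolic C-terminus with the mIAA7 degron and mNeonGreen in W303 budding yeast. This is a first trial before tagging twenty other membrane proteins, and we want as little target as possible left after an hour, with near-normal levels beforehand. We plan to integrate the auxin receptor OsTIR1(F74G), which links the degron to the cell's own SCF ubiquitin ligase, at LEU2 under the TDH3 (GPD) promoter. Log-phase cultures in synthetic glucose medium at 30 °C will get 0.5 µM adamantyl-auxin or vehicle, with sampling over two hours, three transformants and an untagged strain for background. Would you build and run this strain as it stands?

If this design works, I should see bright cells in vehicle and a fall towards untagged background within an hour of adding auxin. If a lot of signal remains, I'll be tempted to blame the membrane protein and carry that lesson to twenty others. I need to know whether the design itself could give that result.

The degron faces the cytosol, so the ligase should reach it. F74G is matched to adamantyl-auxin, and 0.5 µM is a reasonable dose for that pair. Growth can only dilute the signal by about a third in an hour, so it can't mimic deep depletion.

The promoter gives me more pause. TDH3 is among the strongest in yeast, and choosing it assumes that more receptor means faster degradation. But TIR1 only works when assembled with Skp1, Cdc53 and Rbx1, a limited pool shared with native F-box proteins. Once that pool is occupied, extra TIR1 adds no ligase. It could still bind the degron when auxin is present, keeping Vph1 away from complete complexes. Abundant Vph1 and exchange of receptors on the ligase might soften this, but neither guarantees enough turnover within an hour. Excess receptor also risks degradation without auxin, which F74G reduces but needn't abolish. So high expression could hurt both of my goals, and three transformants with the same promoter wouldn't reveal it. A more moderate promoter such as ADH1 might do better, although I can't be sure it supplies enough for this target.

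Would I even notice basal loss? Vehicle cells already contain TIR1, and untagged cells only define zero, so I need the tagged strain without the receptor.

Then there is the readout. Ubiquitinated Vph1 could be sorted into the vacuole, where mNeonGreen may outlast the protein it was attached to. Flow cytometry would then understate depletion.

I wouldn't build only the TDH3 strain. I'll put ADH1-driven and TDH3-driven OsTIR1(F74G) into the same tagged parent and run the planned time course on both. I'll include that parent as the starting-level reference, and blot the zero and one-hour samples to distinguish intact Vph1 from free tag. Whichever promoter leaves least at an hour while preserving the starting level goes forward to the other twenty.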